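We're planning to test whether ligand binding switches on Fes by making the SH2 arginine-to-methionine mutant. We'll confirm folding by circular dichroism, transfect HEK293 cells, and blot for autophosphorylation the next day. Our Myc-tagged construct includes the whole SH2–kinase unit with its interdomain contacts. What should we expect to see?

You're editing a piece that does double duty, and such edits often remove more than their target. One influenza polymerase mutant that can't grip RNA caps moves unusually fast in nuclei, probably in part because it also loses a host partner. Your second partner is the kinase domain. Expect autophosphorylation to be lost, but that may exaggerate the ligand's role.

This mutation can leave the SH2 domain folded while altering its kinase-activating face, ligand or no ligand. Circular dichroism can't exclude that, and its share of the defect is unknown. Overlay ligand-free ¹H-¹⁵N HSQC spectra of the wild-type and mutant domains, taken under identical conditions, and map the changes onto the active structure. If interface residues move, test whether phosphopeptide stimulates purified wild-type Fes before claiming that binding is the switch.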